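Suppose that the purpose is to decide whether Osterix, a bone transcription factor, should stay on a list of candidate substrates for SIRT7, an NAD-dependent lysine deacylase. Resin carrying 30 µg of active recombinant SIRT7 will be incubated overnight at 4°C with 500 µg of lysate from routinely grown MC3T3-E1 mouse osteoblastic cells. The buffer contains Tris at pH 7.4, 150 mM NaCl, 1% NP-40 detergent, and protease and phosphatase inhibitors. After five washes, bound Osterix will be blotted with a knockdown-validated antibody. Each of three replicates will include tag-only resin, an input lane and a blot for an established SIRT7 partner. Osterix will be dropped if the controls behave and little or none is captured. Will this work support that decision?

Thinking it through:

Dropping Osterix after an empty lane assumes that a SIRT7 substrate would stay attached through five washes. An enzyme need only hold its substrate long enough to react, and sirtuins commonly bind theirs with micromolar affinity. Your 30 µg of SIRT7 is about 0.7 nanomoles, or around one micromolar if the volume is half a millilitre, so some Osterix could bind overnight. But a complex with a ten micromolar dissociation constant and a typical association rate lasts seconds or less, whereas washing takes minutes. A real substrate could be lost entirely.

Your established partner would not necessarily reveal that loss. It may bind through a stable docking surface, so recovering it shows that the resin works without showing that it retains passing catalytic contacts. Osterix might also dock stably and give you a clear band, but it need not do so to be a substrate.

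Recognition may also depend on Osterix carrying the right acyl group. In routinely grown cells, endogenous SIRT7 may keep that fraction small, and your buffer has no inhibitors to stop zinc-dependent deacylases from reducing it further. The input lane reports total Osterix, so it could look strong with almost none of the relevant form present. By comparison, low expression and nonspecific sticking worry me little, because the input, validated antibody and tag-only resin cover them.

I am therefore fairly sure that this experiment cannot justify dropping Osterix, although capture would be a reason to keep it. Base the decision on a deacylation assay instead, incubating Osterix immunopurified from SIRT7-depleted cells with your enzyme, with and without NAD, and measuring its acylated lysines by mass spectrometry. Confirm that the starting Osterix is measurably acylated, and run a known substrate alongside it. Drop Osterix only if its acylation persists while that substrate loses its modification.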